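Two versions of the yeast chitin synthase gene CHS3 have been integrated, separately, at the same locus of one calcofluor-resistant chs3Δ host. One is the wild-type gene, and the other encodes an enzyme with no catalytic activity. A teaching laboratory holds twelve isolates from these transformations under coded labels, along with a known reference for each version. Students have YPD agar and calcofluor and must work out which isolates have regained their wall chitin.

Plate choice becomes delicate when a second trafficking mutation restores only part of a resistant strain's chitin. YPD with 50 µg/mL calcofluor can miss such a gain, while 100 µg/mL can inhibit a trafficking mutant that has gained none. That work calls for synthetic complete medium buffered to pH 7.0, with about 50 µg/mL dye.

These isolates, however, share one host and carry either a fully active or an inactive enzyme. The difference in chitin is large, and no trafficking defect distinguishes them, so ordinary YPD plates are appropriate.

Grow the isolates and both references, adjust them to equal density, and spot tenfold dilutions on YPD with and without 50 µg/mL calcofluor. Incubate at 30°C and examine the plates on days two and three. Isolates that grow on plain YPD but are strongly inhibited by the dye carry wild-type CHS3. Those that grow well on both plates carry the inactive version. If the active reference grows enough to blur the distinction, raise the dose to 100 µg/mL, checking that the inactive reference still grows.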